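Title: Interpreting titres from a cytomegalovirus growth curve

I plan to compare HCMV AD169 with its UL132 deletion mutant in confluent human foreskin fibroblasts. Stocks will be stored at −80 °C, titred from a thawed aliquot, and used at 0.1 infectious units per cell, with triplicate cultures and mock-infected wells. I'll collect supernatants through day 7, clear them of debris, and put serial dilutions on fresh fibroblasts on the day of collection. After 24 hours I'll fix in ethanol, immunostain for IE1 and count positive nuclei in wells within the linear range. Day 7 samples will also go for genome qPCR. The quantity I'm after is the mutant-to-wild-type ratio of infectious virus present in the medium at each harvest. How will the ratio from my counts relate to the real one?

Let's start with what IE1 counting was built around: cell-free, fibroblast-adapted virus that enters cells, expresses IE1 within hours and produces no progeny by 24 hours. We have AD169 on fibroblasts, so we need only ask whether deleting UL132 breaks that chain.

UL132 encodes an envelope glycoprotein, and the IE1 gene remains intact. If mutant particles enter poorly, we count fewer nuclei, but that is a real loss of infectivity, which we want to measure. We would be misled if many entered successfully yet expressed IE1 only after fixation. Since IE1 normally appears within a few hours, that needs a long delay, which we have little reason to expect.

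Could we instead be counting mutant infections that would never form plaques? Poor assembly or spread would affect the next round, and our readout sensibly stops before that can distort the count. Titrating fresh also avoids unequal freezing losses.

So our ratio should track the real ratio of infectious virus in the medium, within counting error, wherever both counts are measurable. The earliest harvests will mostly reflect leftover inoculum. Day 7 qPCR may show a smaller deficit because it also counts noninfectious genomes, and that would not undermine our titres.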